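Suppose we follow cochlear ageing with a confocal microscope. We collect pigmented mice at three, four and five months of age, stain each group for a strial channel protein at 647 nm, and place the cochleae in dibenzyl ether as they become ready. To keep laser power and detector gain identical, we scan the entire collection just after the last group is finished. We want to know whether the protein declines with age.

Notice that our youngest ears have spent two months in solvent, and our oldest only days. Once a cochlea has been in dibenzyl ether beyond a week or two, its stria starts fluorescing nonspecifically at 647 nm, and more consistently still at 790. That glow can exceed the antibody signal even though the dye is intact. It comes from the tissue, so a confocal collects it just as a light sheet does. We could manufacture an apparent decline with age, and shuffling the scanning order would change nothing.

So give each age group its own session, with fixed settings and a fluorescence standard. Start dehydration about three days beforehand, and finish scanning within a week of immersion. Keep the tubes off the rocker to protect the organ of Corti.

Clearing in ethyl cinnamate instead buys several weeks, although it leaves more pigment and two months would need testing. Our time limits are only qualitative, from one strain, so track each region and channel over time in controls without primary antibody.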